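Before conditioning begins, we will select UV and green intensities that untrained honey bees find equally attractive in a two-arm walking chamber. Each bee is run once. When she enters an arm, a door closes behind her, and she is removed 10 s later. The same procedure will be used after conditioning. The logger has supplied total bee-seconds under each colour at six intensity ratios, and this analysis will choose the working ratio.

The usual approach is to equalise time, which can mislead when one light holds bees longer and is dimmed until it loses the first choice. Here the door makes every stay 10 s, so equal time means equal first entries, and the usual match is sound. We will fit (tUV − tG)/(tUV + tG), using each colour's total time, against log intensity ratio and adopt the zero crossing. Fresh bees will confirm the setting, with the index's 95% confidence interval required to lie within ±0.2.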